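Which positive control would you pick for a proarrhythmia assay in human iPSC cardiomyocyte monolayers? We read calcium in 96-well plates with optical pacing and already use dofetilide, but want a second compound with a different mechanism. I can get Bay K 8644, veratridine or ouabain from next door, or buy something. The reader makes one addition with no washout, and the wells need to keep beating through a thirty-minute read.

I'd pick Bay K 8644. It increases L-type calcium current, complementing dofetilide's hERG block, and usually prolongs transients while preserving beating. Pilot 10, 30, 100 and 300 nM, plus 1 µM, against matched DMSO, then take the lowest concentration giving clear prolongation with capture at thirty minutes.

Check that next door has the (S)-(-) enantiomer, since the (R)-(+) form blocks the channel. Protect it from light, and pace slowly enough to accommodate longer transients.

If you need early afterdepolarizations and your line only shows prolongation, buy ATX-II and titrate roughly 3 to 100 nM to increase late sodium current. I'd pass on ouabain and veratridine, because progressive sodium and calcium loading can stop wells mid-read.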